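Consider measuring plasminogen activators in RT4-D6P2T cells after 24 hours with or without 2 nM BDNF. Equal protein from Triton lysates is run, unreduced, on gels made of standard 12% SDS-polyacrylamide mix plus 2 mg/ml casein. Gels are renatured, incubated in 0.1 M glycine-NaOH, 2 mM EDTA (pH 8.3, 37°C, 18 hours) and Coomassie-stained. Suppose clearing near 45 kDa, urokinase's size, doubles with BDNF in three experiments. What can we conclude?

Let's follow urokinase from the cells to the band. Whatever was secreted freely leaves with the medium, while Triton recovers intracellular and much of the receptor-bound enzyme. A doubling in the lysate could therefore reflect greater retention as well as greater production. Unreduced SDS electrophoresis preserves its disulphides, and renaturation should restore activity near 45 kDa. So far, it remains measurable.

The trail breaks during incubation. Urokinase is a highly selective protease that digests casein very poorly. It produces clearing by converting plasminogen to plasmin, which then digests the casein. Your gel contains only acrylamide mix and casein, and the buffer supplies no plasminogen either. Any traces carried over from serum would migrate at around 90 kDa, well away from urokinase. At the amounts expected in a lysate, urokinase should leave no visible band.

Something else is therefore probably digesting the casein directly. The EDTA makes metalloproteinases unlikely, and alkaline buffer without reductant disfavours most cathepsins, but other serine proteases could work well. Ordinarily such activity might be a minor background. Here, with the activator pathway missing, it would account for essentially the whole signal. A size of 45 kDa cannot identify the enzyme, and all three experiments share the same omission.

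You can conclude that BDNF increases clearing by a cell-associated, EDTA-resistant, plasminogen-independent caseinolytic activity near 45 kDa. You cannot say whether plasminogen activators changed. To find out, run lysates and conditioned medium on parallel gels with and without roughly 10 to 20 µg/ml plasminogen, alongside a urokinase standard. Clearing that requires plasminogen and is suppressed by amiloride or urokinase knockdown can be assigned to urokinase. Your existing band should appear on both gels, so its contribution will need accounting for if the two overlap.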